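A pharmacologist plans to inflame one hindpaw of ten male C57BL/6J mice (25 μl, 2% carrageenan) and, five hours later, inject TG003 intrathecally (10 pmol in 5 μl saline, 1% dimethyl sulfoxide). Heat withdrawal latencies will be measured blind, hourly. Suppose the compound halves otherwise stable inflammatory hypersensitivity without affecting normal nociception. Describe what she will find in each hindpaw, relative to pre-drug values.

Let's sketch two lines, one per paw. Five hours after carrageenan, the inflamed paw withdraws early, while the opposite paw should be near its normal latency. For illustration, we'll use four seconds and ten seconds, making the hypersensitivity a six-second deficit.

What separates our post-drug readings from our pre-drug ones, besides TG003? The mice have also received solvent, and its effect would not cancel in that comparison. Nor would the opposite paw reveal a solvent effect confined to sensitized pathways. However, we are giving only 0.05 μl of dimethyl sulfoxide, starting at 1% and diluting into roughly 35 to 40 μl of cerebrospinal fluid. Conduction block generally requires substantially higher concentrations, so a shift of seconds persisting at hourly readings is unlikely.

Time and handling also differ. We are told that hypersensitivity is otherwise stable, which removes spontaneous recovery, and any stress analgesia from a brief injection should largely have faded by the first hour. The drug will reach both sides of the cord, but by our premise it leaves normal nociception alone.

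She should therefore find that the inflamed paw's latency rises above its pre-drug value, recovering about half the gap to normal while the drug acts. In our example, it goes from four to about seven seconds, so it remains more sensitive than the other paw. The uninflamed paw stays at about its pre-drug latency. As the drug wears off, the inflamed paw should drift back towards its pre-drug value.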